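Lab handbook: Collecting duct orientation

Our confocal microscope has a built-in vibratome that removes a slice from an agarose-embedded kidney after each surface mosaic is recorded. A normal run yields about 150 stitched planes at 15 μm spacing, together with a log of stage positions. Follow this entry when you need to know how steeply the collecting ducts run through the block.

1. Embed 90 μm fluorescent spherical beads around the kidney, aiming for hundreds per plane. Smooth stacks can hide cumulative drift that resembles duct tilt and escapes stage logs.
2. Match fitted bead centres across slices, because each sphere's centres should coincide laterally.
3. Fit all plane offsets jointly, fixing one at zero and minimising squared centre mismatches divided by their summed variances. This favours precise centres.
4. Subtract the offsets before measuring angles, because tissue registration cannot distinguish drift from slope.
5. Inspect held-out beads, since systematic lean reveals incomplete correction.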